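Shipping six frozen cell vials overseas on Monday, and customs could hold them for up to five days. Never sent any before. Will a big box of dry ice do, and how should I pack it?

Dry ice will do if there's enough and someone replenishes it. Plan for eight to ten days including transit, and book a courier that tops up during customs holds. If nobody can, or the cells are irreplaceable, rent a nitrogen dry shipper rated for at least ten days.

1. Use a thick-walled polystyrene box inside a cardboard outer, with about 20 to 25 kg of dry ice. Expect to lose roughly 2 to 3 kg a day.
2. Put the vials in a prechilled, leakproof secondary container with absorbent material, transferring them at the last moment.
3. Bury it centrally, using blocks for longevity and pellets to fill gaps. Leave the box able to vent, because trapped gas can burst it.
4. Mark it UN1845 with the net dry ice weight and a Class 9 label. Ask your safety office now whether the cells are exempt, UN3373 or classed as genetically modified, and have a trained shipper sign off.
5. Attach the customs invoice, any permits and the recipient's phone number.

Have the recipient confirm the import paperwork before Monday, as missing documents are a common cause of holds, and postpone if it isn't ready. Keep backup vials at home, and ask them to move the cells into nitrogen storage on arrival.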